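Dear student,

An electron microscopist whose gold-tagged antibody labels cell surfaces nicely would naturally trust it elsewhere. Yet inside the kidney's dense basement membrane it can miss a protein that fluorescence readily shows. The gold is probably too bulky to get in, and an untagged bridging antibody improves the labelling.

Insecticide screeners meet something similar. A greasy compound, fully dissolved, can leave the small insects called citrus psyllids unharmed. Add a trace of surfactant and the same dose kills, probably because it spreads over their waxy surface and enters more easily.

In each case, what looks like a true negative is probably a failed delivery. Now to your project.

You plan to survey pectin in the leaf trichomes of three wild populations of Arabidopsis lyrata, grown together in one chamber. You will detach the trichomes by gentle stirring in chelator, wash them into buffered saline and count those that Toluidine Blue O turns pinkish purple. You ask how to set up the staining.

You too are sending a probe into tough, largely unbroken material, and the best-sealed samples will tend to look the emptiest. Your dye stands where the antibody and insecticide did, and the trichome wall where the matrix and wax did. A population with tighter walls could be wrongly recorded as poor in pectin.

I wouldn't borrow either additive, because time alone suffices in Arabidopsis thaliana. Its vortexed trichomes stain in five minutes, while stirred ones should get about an hour, probably because dye enters undamaged walls slowly. I only suspect that your species behaves alike, so test it. Mix equal volumes of suspension and 0.02% dye, keep them dark, and score each population at 5, 30, 60 and 120 minutes. Include a vortexed aliquot as a check on the dye. Plan provisionally on an hour, and compare pectin only at a time when all three counts have stopped increasing.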